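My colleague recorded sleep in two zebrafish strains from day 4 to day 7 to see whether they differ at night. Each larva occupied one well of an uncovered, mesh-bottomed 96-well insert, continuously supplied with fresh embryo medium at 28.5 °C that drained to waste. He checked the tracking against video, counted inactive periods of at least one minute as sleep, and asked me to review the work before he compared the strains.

His approach is sound. Uncovered wells cause trouble over several days when each holds a small, isolated volume: evaporation concentrates the salts, and refilling suddenly dilutes them. That is when I would recommend optical adhesive film and dropping wells with bubbles. His wells, however, receive fresh medium continuously through the mesh, so salts cannot accumulate and nobody interrupts the fish to add water. There is no reason to seal or repeat anything. He should total each larva's sleep for each night and compare the strains as planned.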